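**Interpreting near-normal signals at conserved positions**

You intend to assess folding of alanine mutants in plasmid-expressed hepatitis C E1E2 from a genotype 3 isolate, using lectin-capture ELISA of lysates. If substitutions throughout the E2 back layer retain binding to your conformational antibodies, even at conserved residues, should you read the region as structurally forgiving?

**Interpretation.** That reading is premature. In strain H77, many back-layer mutants pass ELISA but look misfolded by flow cytometry, for unknown reasons. Your isolate could behave similarly. Neither format is proven more accurate.

**Action.** Titrate the antibodies. Retest about ten passing mutants, including buried and conserved ones, by ELISA at usual and linear-range dilutions and by flow on fixed, permeabilized cells. Flag those below 50% of wild type with every antibody.

Keep ELISA at a dilution where the calls agree, and state the format. If conflicts remain, test the region both ways and report them as format-dependent, claiming tolerance only with stability or functional support.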